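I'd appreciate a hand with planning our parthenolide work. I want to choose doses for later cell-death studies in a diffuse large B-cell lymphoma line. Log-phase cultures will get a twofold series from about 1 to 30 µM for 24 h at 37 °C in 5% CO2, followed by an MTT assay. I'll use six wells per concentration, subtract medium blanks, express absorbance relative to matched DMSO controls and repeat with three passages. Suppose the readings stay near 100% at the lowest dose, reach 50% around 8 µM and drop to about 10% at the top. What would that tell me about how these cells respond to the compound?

MTT measures the total reducing activity in a well, so the first question is whether the compound could alter the colour independently of the cells. Parthenolide is an electrophile that reacts with thiols. It is not a good tetrazolium reductant and does not absorb appreciably near 570 nm. At 30 µM or less, it is also outnumbered roughly fortyfold or more by MTT at the usual concentration of about 1.2 mM. Consuming enough dye to cause a 90% fall is therefore implausible, and direct reduction would raise the signal. Chemical interference is not a credible explanation for this curve.

The second question is how much of the decline represents death. If the line doubles in roughly 24 hours, complete arrest alone could bring the signal to about 50%, so the midpoint may combine slower growth, reduced metabolism and killing. A reading of 10% is well below what arrest would explain and makes substantial death likely at the top dose.

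The results would show that parthenolide reduces the viable, metabolically active population in a dose-dependent way, with a 24-hour IC50 of about 8 µM, little effect near 1 µM and near-complete loss of activity at 30 µM. That is a sound basis for choosing about 4, 8 and 16 µM for the later studies, with 30 µM as a strong-effect condition. Cell density and serum should be kept the same, since both can shift the potency of a thiol-reactive compound. Annexin V with a membrane-impermeant dye can then establish how much death each dose causes.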